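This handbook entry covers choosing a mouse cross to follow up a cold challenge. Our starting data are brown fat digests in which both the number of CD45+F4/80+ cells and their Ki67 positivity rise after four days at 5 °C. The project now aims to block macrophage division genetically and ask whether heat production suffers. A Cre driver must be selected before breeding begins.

1. Hold the order until the dividing cells are identified. Cold expands monocyte-derived dendritic cells that also carry F4/80, so you could spend months blocking division in macrophages that scarcely cycle.

2. Repeat the challenge with warm controls and a two-hour EdU pulse on day four, because this measures DNA synthesis directly.

3. Remove eosinophils and monocytes, then take CD64+MerTK+ cells as macrophages. Find CD11c+MHCII+ dendritic cells in the remainder, using CD11b and CD209a for the monocyte-derived subset. This separates the candidate targets.

4. Record each subset's count per depot and EdU+ fraction, since accumulation and cycling may belong to different cells.

5. Breed for a macrophage block only if labelling rises in macrophages themselves. Otherwise, consider testing recruitment. Transcripts favour dendritic cells as the main dividers, but that evidence is narrow and lacks flow confirmation, so let your pulse decide.

6. Check the chosen driver with a reporter in both populations, because deletion in dendritic cells would confound any effect on heat production.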